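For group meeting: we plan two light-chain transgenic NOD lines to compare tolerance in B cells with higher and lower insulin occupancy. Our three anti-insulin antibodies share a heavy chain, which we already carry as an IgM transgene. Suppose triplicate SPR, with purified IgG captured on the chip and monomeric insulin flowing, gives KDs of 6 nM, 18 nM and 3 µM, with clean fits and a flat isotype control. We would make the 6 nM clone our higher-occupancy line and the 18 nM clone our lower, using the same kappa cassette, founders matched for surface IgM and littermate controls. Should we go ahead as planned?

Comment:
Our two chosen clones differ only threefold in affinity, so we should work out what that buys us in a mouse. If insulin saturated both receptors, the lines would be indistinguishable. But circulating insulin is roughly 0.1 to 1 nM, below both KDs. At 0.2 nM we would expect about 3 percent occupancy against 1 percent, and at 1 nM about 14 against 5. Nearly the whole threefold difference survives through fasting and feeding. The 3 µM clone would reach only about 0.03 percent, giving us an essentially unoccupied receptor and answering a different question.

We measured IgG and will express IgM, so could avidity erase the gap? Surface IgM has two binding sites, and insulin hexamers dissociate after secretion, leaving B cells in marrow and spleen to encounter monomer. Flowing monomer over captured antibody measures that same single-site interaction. That deals with avidity, but does each site bind equally well once it belongs to IgM in a living membrane? Our occupancy figures all depend on that, and neither the shared cassette nor matched surface IgM tests it. If each KD moved just twofold toward the other, our higher line would become our lower.

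Argument takes us only as far as that doubt. That reversals really happen has been observed experimentally with anti-insulin antibodies on B cells, where the nominally weaker of two nanomolar clones can capture more insulin and release it far more slowly. Few clones have been examined and the reason is unknown, so our order might hold, but we shouldn't stake a year of breeding on it.

We should not go ahead yet. First we should introduce the three light chains into cultured B cells from our heavy-chain mice, compare cells with the same surface IgM, and measure insulin titration and dissociation, including mouse insulin since that is what they will meet. We will pick the higher and lower lines by occupancy near physiological concentrations, following the cells wherever they disagree with SPR.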